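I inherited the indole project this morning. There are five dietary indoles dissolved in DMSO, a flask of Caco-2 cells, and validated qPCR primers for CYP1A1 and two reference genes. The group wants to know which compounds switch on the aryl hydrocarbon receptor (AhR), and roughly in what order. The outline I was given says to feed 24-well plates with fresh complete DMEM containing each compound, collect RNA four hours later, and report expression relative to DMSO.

Everything will be divided by the DMSO wells, so I need AhR to be quiet there. Fresh DMEM won't guarantee that. Even kept dark, it can lift an AhR reporter to two or three hundred times its level in phosphate-buffered saline (PBS). Our 10% fetal bovine serum might cancel a third of that one day and almost all of it the next. CYP1A1 answers to the same receptor, so my calibrator could already be induced, making good agonists look feeble. I should take the medium away during treatment.

I'll seed in normal medium the day before. Treatments go into warm calcium- and magnesium-free PBS, with 0.1% DMSO throughout, and a pilot dilution series will identify non-toxic doses below saturation. Vehicle, each indole and a known agonist all need at least three wells, both with and without the antagonist CH-223191 at 10 µM.

On the day, I'll aspirate, rinse gently with PBS, add about 500 µL per well and incubate for four hours at 37°C. Cells loosen without calcium, so I'll inspect attachment before gently aspirating and lysing, and check viability in parallel wells.

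For each well, ΔCt is the CYP1A1 Ct minus the mean reference Ct. Subtracting the mean vehicle ΔCt from the same fluid gives ΔΔCt, and fold induction is 2^(−ΔΔCt). Antagonist suppression would support AhR dependence, although a partial block wouldn't rule it out.

Then I'll repeat the main comparisons in pure adult human serum, which also has little background. The indoles could swap places there, so each ranking gets labelled with its fluid. Any protein work or longer exposure belongs in serum, since PBS supplies no nutrients.

The evidence behind this is thin, and my transcript background may differ in size. I'll compare vehicle in PBS, human serum and DMEM on several days, looking for low, steady expression that the antagonist barely changes. I won't interpret near ties or claim effects in people.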